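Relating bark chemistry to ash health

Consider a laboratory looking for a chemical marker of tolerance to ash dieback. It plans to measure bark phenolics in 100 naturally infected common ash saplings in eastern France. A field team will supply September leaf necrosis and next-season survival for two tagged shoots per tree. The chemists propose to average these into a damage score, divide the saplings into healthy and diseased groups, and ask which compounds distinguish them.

A marker search depends on putting each tree in the correct group, and the crown should decide that. On common ash saplings, very vigorous shoots, with more than 20 leaves, show less leaf necrosis and much less mortality by the next growing season than other shoots. The basis for this is a small comparison in which the two kinds of shoot were not matched. It matters here because such shoots are usually collar sprouts on severely affected trees.

A sapling with a ruined crown and two thriving sprouts could thus enter the healthy group, taking its chemistry with it and blurring a real difference. Rare sprouts barely alter a survey average, but with two tags per tree, one sprout supplies half of that tree's score.

Build the field data in this order.

1. Score crown dieback each year, independently of the tags, and assign the healthy and diseased groups from that score.
2. Place tags on the terminal shoots of two reachable lower branches per sapling.
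3. In September, record total leaves, leaves with lesions and leaf scars. Pass the counts to the chemists, since percentages alone conceal which shoots were vigorous.
4. In the following growing season, classify each shoot as living or dead. Treat one girdled below the annual shoot as missing.
5. Withhold shoots with more than 20 leaves from the main analysis, using that threshold as a starting value. A tree left with no ordinary shoot keeps its crown class but has no shoot score.
6. State the exclusion, with the withheld shoots' share of the records, leaf necrosis and mortality.

The laboratory should test its compounds against the crown-based groups, and use only shoots with 20 leaves or fewer when relating those compounds to necrosis or shoot death.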